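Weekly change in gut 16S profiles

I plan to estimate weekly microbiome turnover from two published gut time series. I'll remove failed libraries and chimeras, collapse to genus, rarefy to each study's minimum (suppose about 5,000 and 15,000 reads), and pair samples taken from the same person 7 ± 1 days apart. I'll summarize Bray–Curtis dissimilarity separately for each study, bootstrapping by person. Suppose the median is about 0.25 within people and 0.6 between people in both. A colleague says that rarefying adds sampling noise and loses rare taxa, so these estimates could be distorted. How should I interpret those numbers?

People resemble themselves a week later far more than they resemble others, with about 25% of genus-level relative abundance differing, against 60% between people.

Rarefying could distort this if sampling noise approached 0.25 or rare taxa drove the metric. But Bray–Curtis is dominated by abundant genera, and two 5,000-read draws from one gut community would differ by only roughly 0.03 to 0.05, less at 15,000. That noise adds even less where real differences already exist, and the lost genera carry almost no weight. Agreement across a threefold difference in depth fits this.

Your reading holds: these communities are individually distinctive, with moderate weekly fluctuation of about 0.25.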